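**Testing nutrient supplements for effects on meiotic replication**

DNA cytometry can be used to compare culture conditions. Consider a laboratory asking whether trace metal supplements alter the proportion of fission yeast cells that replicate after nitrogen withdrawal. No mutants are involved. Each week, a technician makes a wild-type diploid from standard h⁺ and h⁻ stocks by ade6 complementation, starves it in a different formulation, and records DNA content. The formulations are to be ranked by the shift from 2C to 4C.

Such a ranking depends above all on the test strain. Even wild-type diploids made this way contain cells that express only one mating type and cells that mate. The former can make a supplement appear inhibitory, and the latter enlarge the higher peaks. Their frequency is not well established, and neither colony color nor bulk PCR rules them out. The remedy is a diploid whose two mating-type alleles are fixed and separately selected.

1. Prepare prototrophic mat1-P and mat1-M parents, both bearing the nonswitching H1Δ17 deletion. Link each allele to its own resistance marker, such as natMX or hphMX. Include distinguishable fluorescent reporters under the map3 and mam1 promoters.
2. Allow mating on malt extract agar, and streak the following day onto yeast extract agar with both antibiotics.
3. Begin every run from fresh double-resistant colonies, as overgrowth permits premature meiosis.
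4. Grow cells overnight from OD600 0.025 to 0.3–0.5 in nitrogen-containing minimal sporulation liquid lacking amino acids.
5. Wash three times without nitrogen, then divide among the nitrogen-free test formulations at OD600 0.5. Keep one portion unsupplemented.
6. Measure DNA content at several times, since tight synchrony is not assured. Removing clumps by gating typically retains around 70–95% of cells.

Validate the assay with the unsupplemented portion. It should sporulate within 24 hours with no mating, and a plot of one reporter against the other should place most cells near the diagonal, with both active. Reference diploids lacking mei3 or mei4 define 2C arrest and replication without sporulation, respectively. Make these by deleting the gene in both parents with a third marker. Inspect every condition microscopically, since 4C content does not prove meiosis and signals below 2C probably come from spores.

Where a conventional diploid is unavoidable, equip it with the same reporters and score only the small, double-positive cells in starved samples. This supports qualitative comparisons.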